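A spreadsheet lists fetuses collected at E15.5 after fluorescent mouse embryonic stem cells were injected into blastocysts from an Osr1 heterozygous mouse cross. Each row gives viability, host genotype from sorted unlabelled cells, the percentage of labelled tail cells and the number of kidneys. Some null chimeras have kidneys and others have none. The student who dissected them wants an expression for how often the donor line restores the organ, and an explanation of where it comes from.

Dividing fetuses with kidneys by all fetuses would overstate rescue, because non-null hosts make their own. Start instead with N null chimeras, each rescued with probability p.

Let a be survival to collection for rescued embryos, and b survival for the rest. We expect Npa live nulls with kidneys and N(1 − p)b without. The observed fraction is therefore

f = pa / [pa + (1 − p)b].

If a approaches zero, f does too, however capable the cells are. That happens with rat donors in mice: kidneys require about 30–40% tail chimerism, a level apparently lethal by around E14.5, which forces collection at E13.5.

These fetuses, however, are mouse throughout. High donor contribution carries no comparable penalty, so the E15.5 collection stands and the ordinary estimate applies:

f = live null chimeras with at least one kidney / all live null chimeras.

Report both counts with a binomial confidence interval. Call it rescue among live fetuses at E15.5, because Osr1 loss can itself kill poorly complemented embryos, lowering b and raising f above p.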